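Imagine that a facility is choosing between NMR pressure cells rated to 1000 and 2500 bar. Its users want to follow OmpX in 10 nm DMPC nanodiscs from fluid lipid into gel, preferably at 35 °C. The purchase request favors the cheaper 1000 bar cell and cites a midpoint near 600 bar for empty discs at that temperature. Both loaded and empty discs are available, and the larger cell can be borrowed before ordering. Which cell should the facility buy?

Gelation curves arise because pressure orders the lipid chains and restricts their motion, so their proton peaks lose intensity. A useful cell must reach beyond that loss in the sample of interest.

**Question 1. Would 1000 bar be enough at 35 °C?**

It would not. In these discs, OmpX adds about 600 bar to the gelation pressure. Between 25 and 35 °C, the loaded midpoint is roughly P ≈ 60 × (T − 25) + 600 bar, with T in °C. This gives 1200 bar at 35 °C. At the cheaper cell's limit, empty discs would be mostly gel, but the users' discs would remain mostly fluid.

**Question 2. How should the staff locate the transition during the loan?**

They should begin with loaded and empty discs at 35 °C and ambient pressure, where both are fluid. They should raise the pressure in 100 bar steps, wait 15 minutes at each, and record a one-dimensional proton spectrum. Next, they should plot acyl-chain intensity against pressure and take the inflection of each sigmoidal drop as its midpoint. A featureless decline does not demonstrate gelation.

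If no inflection appears, persistently strong signals call for a cooler run, and initially weak signals call for a warmer one. Matching midpoints allow use of the empty-disc value at that temperature. Otherwise, the loaded curve sets the requirement. Future users with other proteins, lipids or disc sizes will need their own curves, as the 600 bar offset is not established for them.

**Question 3. Could a different temperature change the purchase?**

It could. At 25 °C, loaded discs still start fluid, and their midpoint falls to about 600 bar, comfortably inside the cheaper cell's range. That cell is a workable choice if the users accept 25 °C. To follow the transition at their preferred 35 °C, the facility should buy the 2500 bar cell.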